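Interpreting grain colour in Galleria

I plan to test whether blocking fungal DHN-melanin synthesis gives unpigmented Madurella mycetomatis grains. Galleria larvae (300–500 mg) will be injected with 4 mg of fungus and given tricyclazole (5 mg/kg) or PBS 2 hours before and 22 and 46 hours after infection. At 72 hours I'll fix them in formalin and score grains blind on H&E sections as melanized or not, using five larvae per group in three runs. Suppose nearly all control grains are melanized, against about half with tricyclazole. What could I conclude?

Tricyclazole blocks the hydroxynaphthalene reductases that fungi use to make DHN-melanin. Galleria also deposits melanin around invaders, and H&E cannot tell the two pigments apart, so suppression of the larval response could in principle give paler grains. However, insects make theirs from tyrosine-derived catechols using phenoloxidase, a copper enzyme unrelated to those reductases. Each dose is about 2 µg per larva, roughly 25 µM if evenly distributed, which is plausible for inhibiting the intended target but unlikely to shut down phenoloxidase. Continuing host melanization would tend to darken treated grains and hide part of the effect.

You could therefore conclude that tricyclazole reduces grain melanization, most likely by blocking fungal DHN-melanin synthesis, leaving about half the grains unpigmented at 72 hours. The remaining dark grains could reflect incomplete inhibition, pigment already in the inoculum or host melanin. Compare the fraction of melanized grains per larva across the three runs, since grains within one animal are not independent.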